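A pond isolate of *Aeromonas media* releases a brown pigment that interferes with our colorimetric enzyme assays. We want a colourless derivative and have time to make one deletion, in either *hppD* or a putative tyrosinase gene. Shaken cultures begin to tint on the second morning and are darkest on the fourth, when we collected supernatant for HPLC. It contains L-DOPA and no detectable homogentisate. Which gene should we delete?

Start from the balance for free homogentisate (HGA):

change in HGA = release − loss.

Colour instead reflects accumulated oxidation products, which probably keep polymerizing after HGA runs out. HGA can therefore peak as colour appears and nearly vanish within half a day. Both pathways could give your fourth-morning result, especially as colourless cultures also contain L-DOPA.

Before choosing, regrow the isolate, collect supernatant at the first tint, acidify it and run it against standards. Confirmed HGA favours deleting *hppD*. This timing rests mainly on one strain, so check it by also sampling 6 and 12 hours either side.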